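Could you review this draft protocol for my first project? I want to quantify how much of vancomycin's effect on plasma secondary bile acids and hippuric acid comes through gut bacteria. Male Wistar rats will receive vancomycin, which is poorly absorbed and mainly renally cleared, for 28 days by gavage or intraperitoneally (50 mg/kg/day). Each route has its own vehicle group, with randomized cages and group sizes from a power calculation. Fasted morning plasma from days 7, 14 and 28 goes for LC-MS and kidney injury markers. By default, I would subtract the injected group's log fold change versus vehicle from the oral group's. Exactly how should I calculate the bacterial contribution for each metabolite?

Your vehicle groups account for the handling differences between routes, and matched fasted sampling limits feeding and circadian variation. Shared microbiota within cages is manageable provided cage is the experimental unit in both the power calculation and the analysis.

The harder issue is what the subtraction assumes: that injection reproduces the direct host effects of oral dosing while leaving gut bacteria alone. Because vancomycin is poorly absorbed, the gavaged rats will have very little systemic exposure, whereas the injected rats will have a great deal. If injection reduces renal clearance and raises hippurate, you would subtract an effect that the oral group never experienced and overstate the bacterial contribution. Injury markers could flag this, but could not supply a correction.

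The injected rats may not keep an undisturbed microbiota either. Mainly renal clearance still allows some biliary or intestinal excretion. A 300 g rat receives 15 mg daily, so if just 1% reached roughly 10 g of gut contents, that would be about 15 µg/g, above inhibitory concentrations for many Gram-positive anaerobes. That percentage is a guess, but it shows how little is needed. Secondary bile acids could then fall in both groups, and subtraction would make a wholly bacterial effect appear small.

I would therefore drop the subtraction. For each metabolite, model log concentration with treatment, day and their interaction, plus random effects for cage and rat. Report the oral minus oral vehicle contrast at each day with its confidence interval, exponentiated to a fold change. Measure plasma vancomycin near its expected peak to confirm negligible oral absorption, and profile fecal bacterial load and composition in all groups, treating injection as a separate comparison.

If absorption is negligible and the microbiota shifts, the oral contrast is your best estimate of the bacterially mediated effect, although direct effects on the gut wall remain unexcluded. This design cannot identify an exact bacterial percentage, and subtracting risks a substantial error in either direction.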